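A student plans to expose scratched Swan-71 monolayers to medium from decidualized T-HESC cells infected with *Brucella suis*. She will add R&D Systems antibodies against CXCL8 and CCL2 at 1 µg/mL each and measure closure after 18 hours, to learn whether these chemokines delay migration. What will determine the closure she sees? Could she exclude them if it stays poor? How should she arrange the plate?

**How do these readings arise?** Closure reflects both the medium and the antibody dose. Excess chemokine slows the cells, but so does heavy blocking, probably because migration requires a little CXCL8 and CCL2.

**Would poor closure exclude the chemokines?** No. The pair at 1 µg/mL each fails to rescue and slows controls, whereas half that dose restores migration.

**What should she run?** She should combine the antibodies at 0.5 µg/mL each, test every dose in infected-cell and uninfected-cell medium, and score recovery against uninfected-cell medium containing no antibody.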